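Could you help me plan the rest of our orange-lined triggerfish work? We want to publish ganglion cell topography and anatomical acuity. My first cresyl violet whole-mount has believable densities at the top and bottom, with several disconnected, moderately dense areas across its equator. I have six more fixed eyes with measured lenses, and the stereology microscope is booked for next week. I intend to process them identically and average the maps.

Please examine that first slide before using more eyes. Triggerfish have thick vitreous that can remain attached across the centre and horizontal meridian, weakening the stain. An unbroken streak may then look disconnected, with its maximum two to three times too low, although the top and bottom count normally. Identical processing could repeat the error, and averaging would preserve it.

1. Treat some of your eyes as spares, because you may lose several preparations.
2. Spend most of your effort removing vitreous, taking care not to scrape the ganglion cell layer. Inspect the centre and meridian again, and sketch anything left. No removal technique is established as best, so judge yours by the staining.
3. Lay the retina ganglion side up, leave it to dry overnight in formalin vapour, then stain.
4. Decide whether it is countable by comparing the meridian against the periphery. A truly sparse region has clearly stained cells with wide spacing. A faint region supplies no data, and if it crosses the probable streak or peak, you need another retina.
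5. Sample roughly 200 sites, targeting a coefficient of error under 0.1. Halve the grid size around the peak.
6. Count displaced amacrine cells too if you cannot tell them apart, and state this. In reef fish they lie mostly outside specialised regions, so a blanket correction tends to depress the peak.
7. Multiply lens radius in millimetres by 2.55 to obtain f. Calculate a = arctan(1/f) in degrees, then acuity = √D/(2a) cycles/degree, where D is peak cells/mm².
8. Consult cone topography and related species, allowing for body size. Shallow reef fish typically reach 4–27 cycles/degree anatomically, and behavioural values exceeding yours suggest undercounting.

I am only inferring the cause. Publish the disconnected areas if they recur in clean, evenly stained tissue.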